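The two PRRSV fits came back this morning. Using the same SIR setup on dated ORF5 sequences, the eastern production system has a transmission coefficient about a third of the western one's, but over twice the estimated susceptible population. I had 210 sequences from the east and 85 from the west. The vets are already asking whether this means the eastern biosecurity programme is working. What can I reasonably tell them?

Tell them that these fits can't yet show whether the programme is working. Sequences mainly inform the product of the transmission coefficient and the susceptible population, so one can fall as the other rises with little change in fit. Multiplied together, your estimates put initial transmission in the east at two thirds or more of that in the west, and the intervals may well overlap. A larger system also has a smaller coefficient at the same reproduction number.

Calculate R0 for each posterior sample (beta times initial susceptibles, divided by the total removal rate), and report the east to west ratio with its 95% interval. Then rerun with a different population prior, and with a few eastern subsamples of 85, matched on dates and sequences per farm. Give each system its own sampling proportion, and remove vaccine-like sequences and recombinants. If the population estimate follows the prior, don't report it or beta separately. Even if it doesn't, BEAST2's birth-death SIR model (v2.1.3, default priors) can inflate the population and understate beta. This may not hold for every setup, so if you used that model, check it on simulated data before quoting either number.

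A better test is a birth-death skyline with a change point at the programme's start, using the west as a comparison. Check that against new introductions and outbreaks per farm-year, allowing for vaccination and farm density, since biosecurity largely aims to keep virus out.

For now, you could say: "Spread may be somewhat slower in the east, but we can't yet tell whether the difference is real or due to biosecurity."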